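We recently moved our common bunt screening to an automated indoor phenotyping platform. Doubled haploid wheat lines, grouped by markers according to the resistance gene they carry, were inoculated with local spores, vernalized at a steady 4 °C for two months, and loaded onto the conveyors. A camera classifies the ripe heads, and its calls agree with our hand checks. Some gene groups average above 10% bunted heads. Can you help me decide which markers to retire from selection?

Retire none yet. Your camera counts correctly, but extended chilling and indoor growth can raise infection enough to condemn genes that work on farms. Genes shift unequally, so rescaling will not help.

Plant every group and both kinds of check in replicated, autumn-sown field plots for two seasons, using the same spore batch. Retire a marker only when its group repeatedly exceeds 10% bunted heads there. Stack genes that fail only on the platform with other effective ones. Evidence on which genes shift is sparse, so compare the two verdicts group by group.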